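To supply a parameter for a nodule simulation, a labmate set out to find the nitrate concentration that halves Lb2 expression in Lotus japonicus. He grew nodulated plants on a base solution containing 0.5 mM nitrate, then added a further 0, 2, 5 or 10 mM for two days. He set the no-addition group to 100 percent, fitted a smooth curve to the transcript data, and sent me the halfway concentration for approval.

I would hold this parameter back, because the curve has no true zero. Its first point represents 0.5 mM nitrate. Plants nodulate readily there, but two days of it can cut Lb2 transcripts roughly in half. The concentration he is seeking could therefore lie near the one he labeled zero. His fit estimates what halves the remaining expression, and could make the simulated nodules much too tolerant of nitrate.

He should repeat the series with plants kept nitrogen-free from inoculation. During the final two days, one group should remain without nitrate while others receive 0.5 mM, a few doses on either side of it, and the high doses. After harvesting at a single age, he should set the nitrate-free group to 100 percent and refit against total nitrate concentration.

Relabeling the old axis cannot supply the missing baseline. Nor is a fixed correction safe, because weeks of low nitrate may act differently from two days, which an extra group could test. The new parameter should describe transcript abundance only, as it does not establish lost protein or fixation.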